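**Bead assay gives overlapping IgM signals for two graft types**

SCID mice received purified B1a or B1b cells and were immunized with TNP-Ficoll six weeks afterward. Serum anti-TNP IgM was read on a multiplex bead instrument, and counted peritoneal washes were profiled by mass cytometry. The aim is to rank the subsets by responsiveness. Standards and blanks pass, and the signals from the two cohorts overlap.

**Possible cause:** B1a grafts may have acquired a substantial B1b population. Cohort averages and signal per B cell both obscure this.

**Action:** Gate B1 events without CD5, then divide them by CD5. For each host, multiply both subsets' shares of live events by the viable wash count. Chart anti-TNP IgM against each result, within cohorts, and against total B1 cells to assess engraftment. Where grafts are mixed, overlapping signals do not establish equal responsiveness.

**Caution:** Findings on this shift are sparse and inconsistent across laboratories. Confirm it in your counts before blaming it.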